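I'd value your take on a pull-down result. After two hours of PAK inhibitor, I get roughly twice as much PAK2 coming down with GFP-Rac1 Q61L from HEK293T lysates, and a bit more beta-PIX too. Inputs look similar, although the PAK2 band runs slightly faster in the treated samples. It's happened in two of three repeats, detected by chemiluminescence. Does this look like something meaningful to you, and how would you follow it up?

Yes, it's plausibly real, although twofold in two of three chemiluminescent blots is still preliminary. My best bet is that you're blocking PAK2 autophosphorylation, which normally weakens its binding to PIX and can favour release from Rac. The faster band fits dephosphorylation, and the extra beta-PIX may be riding on PAK2. Since Q61L is locked on, increased Rac activation is unlikely. The main alternative is uneven bait recovery or nonlinear detection.

I'd follow up in this order:

- Reprobe your blots for GFP and normalise to recovered bait. Check whether the negative repeat showed the band shift, since its absence would suggest failed inhibition.
- Run three more repeats with fluorescent detection, a dilution series and a GFP-only control. Keep washes identical, with phosphatase inhibitors and 5 to 10 mM magnesium chloride.
- Blot inputs for phospho-PAK2 Ser141 and treat some lysate with lambda phosphatase, omitting the inhibitors. The two bands should then run together.
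- Try a chemically unrelated inhibitor, such as NVS-PAK1-1 at a dose verified to inhibit PAK2, or G-5555.

If it holds, compare tagged wild-type and kinase-dead PAK2 (K278R). A mutant that binds more and no longer responds to drug would support the phosphorylation explanation. If drug still increases binding, suspect a direct conformational effect, which you can test by adding it to untreated lysate on ice.

Inactive PAK retained on Rac may also act as a scaffold that drives excess PI3K signalling in fibroblasts. This may not hold in HEK293T, so check phospho-AKT against total AKT in treated and vehicle cells without Q61L before attributing downstream drug effects to lost catalysis alone.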